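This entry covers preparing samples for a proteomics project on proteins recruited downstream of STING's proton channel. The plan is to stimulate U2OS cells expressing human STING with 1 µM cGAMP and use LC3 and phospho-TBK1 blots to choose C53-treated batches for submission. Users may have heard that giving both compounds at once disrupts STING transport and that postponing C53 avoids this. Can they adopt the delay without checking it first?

Yes, adopt it from the first run, since the delay is established for this system. Include imaging in that run before paying for proteomics.

1. Give cGAMP without C53. Together they leave STING short of the Golgi, while phospho-TBK1 can still appear. Proteins missing from such samples could reflect misplaced STING.
2. Add C53 at 30 minutes. At this point it spares onward transport and TBK1 activation but blocks deacidification and lipidation. By two hours it is too late to reverse lipidation.
3. Collect at two hours after cGAMP and blot LC3 and phospho-TBK1 to confirm inhibition and stimulation. The missing lipidation most likely comes from stopping proton flow, although effects on STING's conformation or coupling remain possible.
4. Image STING with GM130 across those two hours, comparing the delay with joint addition and each compound singly. Laboratories report differing trafficking outcomes, so you need a record for your own cells and dose.
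5. Submit the delayed-C53 batches in which lipidation is lost and STING has passed through the Golgi.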